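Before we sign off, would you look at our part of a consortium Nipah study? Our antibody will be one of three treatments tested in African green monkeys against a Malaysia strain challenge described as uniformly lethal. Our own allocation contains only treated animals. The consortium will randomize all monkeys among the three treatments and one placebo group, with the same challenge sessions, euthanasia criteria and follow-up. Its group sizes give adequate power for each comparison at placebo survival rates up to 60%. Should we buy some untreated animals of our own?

Compare your antibody arm directly with the consortium's placebo group, and write that into the analysis plan as your primary comparison. You need no additional untreated animals.

Extra controls are called for when a study leans on published lethality and keeps only a token untreated animal. Some African green monkeys survive this strain without treatment, so a few treated survivors next to one dead control cannot establish protection.

Your animals, however, are randomized within a trial whose placebo group is concurrent and already sized for a good share of its members to live. Because the challenge, euthanasia criteria and follow-up are shared, that group measures the very baseline your treated monkeys face. It makes no difference whose allocation it belongs to, and a private control group would spend more primates measuring the same thing.

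When the data arrive, report survival in your arm and in the placebo arm, along with the difference and its confidence interval. Go ahead and sign off on the design as it stands.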